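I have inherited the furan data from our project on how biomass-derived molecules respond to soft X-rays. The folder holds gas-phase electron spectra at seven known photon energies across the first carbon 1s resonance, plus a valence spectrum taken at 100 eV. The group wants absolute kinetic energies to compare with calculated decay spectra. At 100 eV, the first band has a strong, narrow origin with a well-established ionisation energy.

That origin is tempting, but I cannot assume I will recognise it on resonance. Motion in the core-excited state can move its intensity into higher vibrational levels. If I label one of those as the origin, my kinetic energies will come out too high, probably by one to a few tenths of an eV.

What I really need is the band whose shape survives best, even if it is broader. I will use the origin only to calibrate the 100 eV spectrum. Then I will overlay each isolated one-hole band on its direct counterpart at all seven energies, matching resolution and letting height and offset float.

The least altered band with a measurable peak becomes my reference. Its BE_ref must be the binding energy of that same peak in the direct spectrum. From its measured position, KE_ref, I get Δ = (hν − BE_ref) − KE_ref, which I add to each axis.

If Δ traces the absorption profile at fixed analyser settings, I should suspect that my reference moves. If every band deforms, I will need calibrant gas or off-resonance data with identical settings.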